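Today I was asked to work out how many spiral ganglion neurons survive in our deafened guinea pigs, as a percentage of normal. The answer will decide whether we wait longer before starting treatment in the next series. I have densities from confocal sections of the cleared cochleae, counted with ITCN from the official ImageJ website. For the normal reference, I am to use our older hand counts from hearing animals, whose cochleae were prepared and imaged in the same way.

Dividing one density by the other would probably overstate survival, and we might delay treatment for no reason. ITCN comes in two versions, and the ImageJ website's reportedly has no threshold setting and runs at 0.0. It finds about 1.6 times as many neurons as a person does. Only my numerator would carry that excess, so a true survival of 50% could look like 80%.

First I will look for a threshold field. If there is none, I will recount the deafened ears with the UC Santa Barbara version at 0.1. If that is impossible, my provisional estimate will be survival (%) ≈ 100 × 0.63 × deafened density / normal density. The hand counts stay as they are.

The 0.63 has little evidence behind it and only suits a rough whole-cochlea mean. I will therefore ask a colleague to count some of the same outlines from every turn, blind to the software's results. Their total divided by the uncorrected automated total will replace it before we set the schedule.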